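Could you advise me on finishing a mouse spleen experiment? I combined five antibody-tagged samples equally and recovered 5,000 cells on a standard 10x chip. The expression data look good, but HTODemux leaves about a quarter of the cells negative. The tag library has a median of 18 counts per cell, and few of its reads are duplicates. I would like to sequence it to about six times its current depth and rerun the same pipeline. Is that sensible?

Yes, order the reads and keep your pipeline. Extra tag depth becomes a concern as libraries move from hundreds to thousands of counts per cell, where HTODemux and GMM-Demux can increasingly call single cells doublets. In that range I would favor demux_tags or deMULTIplex2, and check the replacement for missed doublets and unassigned cells. Your median is 18, and a sixfold increase brings it only to around 100, where most callers begin to perform well. The low duplication also suggests that plenty of tag molecules remain unread.

1. Sequence the existing tag library to the depth you proposed.
2. Count both runs together, so that a molecule seen in each is counted once.
3. Normalize the counts and run HTODemux on the same cell barcodes. Expect fewer negatives.
4. Make the routine doublet check. At 0.8% per 1,000 cells, your total is about 4%. Four fifths of those will span different samples, so expect roughly 3.2% to be called.

Then carry the singlets into your expression analysis as usual.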